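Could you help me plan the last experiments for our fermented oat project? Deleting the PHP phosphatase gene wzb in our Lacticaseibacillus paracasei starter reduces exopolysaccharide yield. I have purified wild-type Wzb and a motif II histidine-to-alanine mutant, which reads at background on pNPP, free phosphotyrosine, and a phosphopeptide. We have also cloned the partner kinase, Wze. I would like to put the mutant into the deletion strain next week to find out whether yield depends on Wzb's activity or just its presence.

Test the mutant on phosphorylated Wze first. All three of your substrates are artificial, and a metal-binding histidine mutant can fail on all of them yet look like wild type on its kinase in an endpoint assay. Protein contacts may compensate for the damage, or a slow enzyme may have time to finish. Either way, you could mistake catalytic rescue for scaffolding.

1. Make additional mutants, above all an alanine substitution of the catalytic arginine in motif III. It is your best candidate for inactivity, though it also needs testing.

2. Purify the Wze catalytic domain from E. coli and confirm that it is autophosphorylated. It may need the activating segment of its membrane partner.

3. Mix 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, and incubate for two hours at 37°C. Optimize pH and metal with wild type, which may barely work at pH 7. Include wild-type, no-enzyme, and EDTA controls.

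4. Immunoblot for phosphotyrosine and total Wze. Calculate fraction remaining = (phosphotyrosine/Wze with enzyme) ÷ (phosphotyrosine/Wze without enzyme). This is the deciding measurement: accept a mutant as inactive only if the value stays near one after the long incubation. To compare rates, use less enzyme and shorter times.

5. Complement with wild type and an accepted mutant, alongside empty vector. Measure yield, and check Wzb abundance, folding, and Wze phosphorylation in the cells.

If a stable, folded, validated mutant fails to restore yield, catalysis is probably required. If it restores yield while Wze stays hyperphosphorylated, you have support for a noncatalytic role. Rescue by your current mutant, without the Wze test, would show only that the histidine is dispensable.

The evidence for this mismatch is narrow and comes from purified proteins, so your mutant may prove inactive after all. The blot will tell you.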